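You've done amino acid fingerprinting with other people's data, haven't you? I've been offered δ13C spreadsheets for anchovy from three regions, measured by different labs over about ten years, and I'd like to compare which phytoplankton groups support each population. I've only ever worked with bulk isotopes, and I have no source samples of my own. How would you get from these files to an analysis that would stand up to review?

I haven't handled such data myself, but I'd start by establishing that the labs are comparable, because if each measured a different region, lab offsets could masquerade as ecology.

Confirm that the files contain individual amino acids, and request tissue, fish size, dates, derivatization corrections and standard results. Ideally, have one lab rerun five to ten archived samples per dataset.

Keep the shared essentials, usually threonine, valine, leucine, isoleucine and phenylalanine, and subtract each sample's mean. This removes baseline shifts, though not amino acid specific lab biases. Check that every file has isoleucine, since diatoms and prasinophytes can overlap without it.

Take sources from published libraries, starting with Larsen and colleagues (2013) and adding phytoplankton cultures. Check overlap with PCA, then validate LDA on your exact shared amino acids by leaving out whole studies, inspecting errors pair by pair. If two groups merge, obtain the missing measurements or pool them. Estimate proportions in MixSIAR only for separable groups. If conclusions don't survive plausible lab offsets, report broad sources within each dataset.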